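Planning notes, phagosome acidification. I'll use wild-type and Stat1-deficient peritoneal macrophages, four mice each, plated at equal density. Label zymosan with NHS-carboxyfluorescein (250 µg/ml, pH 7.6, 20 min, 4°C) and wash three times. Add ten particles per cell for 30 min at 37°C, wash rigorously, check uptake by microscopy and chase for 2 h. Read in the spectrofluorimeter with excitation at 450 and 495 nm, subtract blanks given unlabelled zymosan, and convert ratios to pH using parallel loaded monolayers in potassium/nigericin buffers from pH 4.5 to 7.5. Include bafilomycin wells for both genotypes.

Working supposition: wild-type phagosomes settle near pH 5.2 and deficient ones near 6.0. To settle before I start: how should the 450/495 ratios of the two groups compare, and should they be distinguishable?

I'll start from the dye. Fluorescence excited at 495 nm rises steeply as carboxyfluorescein becomes the dianion, with a pK near 6.4, while that excited at 450 nm changes much less. The 450/495 ratio therefore rises with acidity. Roughly 6% of the dye would be dianion at pH 5.2 and 28% at pH 6.0. The monoanion also contributes at 495 nm, so the ratios will differ by less than those fractions do, but still substantially.

Could coupling to zymosan, or the phagosomal environment, shift the pK? A few tenths of a unit is plausible, but the calibration uses the same particles inside cells, so that shift is built into the curve. To erase the contrast, the pK would have to rise by around a unit, leaving both groups on the flat acidic end. To mimic it, the pK would have to differ between genotypes by about 0.8. Neither seems likely, and comparing nigericin curves from the two genotypes would expose both.

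I also wonder about particles left outside, since they would be bright at 495 nm and make the readings look more alkaline. After rigorous washing, a microscopy check and two more hours for bound particles to be engulfed, few should remain. A few percent could nudge the wild-type estimate upward and narrow the gap, but would not close it.

I expect the wild-type 450/495 ratio to be clearly higher than the Stat1-deficient ratio, by very roughly 1.5-fold depending on the optics, and the groups should be distinguishable. The wild-type pH will be somewhat less precise because 5.2 lies toward the dye's lower working limit, though still within the calibration. Bafilomycin should lower both ratios toward a similar, near-neutral value. The plan can go ahead as written.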